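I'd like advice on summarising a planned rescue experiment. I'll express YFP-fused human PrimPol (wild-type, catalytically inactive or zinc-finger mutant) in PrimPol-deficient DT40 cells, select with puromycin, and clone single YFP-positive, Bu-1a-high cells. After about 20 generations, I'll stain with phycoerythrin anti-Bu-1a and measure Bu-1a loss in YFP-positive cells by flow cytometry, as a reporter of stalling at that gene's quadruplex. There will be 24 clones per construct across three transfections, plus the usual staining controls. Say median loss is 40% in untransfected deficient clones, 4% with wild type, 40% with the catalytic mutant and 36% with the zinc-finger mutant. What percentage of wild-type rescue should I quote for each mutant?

Quote 0% of wild-type rescue for the catalytic mutant and about 11% for the zinc-finger mutant. Wild type reduces loss by 36 percentage points, so the mutants score 0/36 and 4/36. Give bootstrap intervals alongside, since four points may lie within clonal scatter.

Could the mutants merely have lost PrimPol while keeping YFP? An occasional integrant might, but hiding real rescue in the median would require this in roughly half or more of 24 clones from three transfections. Gating excludes cells that silence the fusion, and wild type shows that the same design and selection deliver working protein. That makes it an unlikely explanation, and you can describe both mutants as giving little or no rescue.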